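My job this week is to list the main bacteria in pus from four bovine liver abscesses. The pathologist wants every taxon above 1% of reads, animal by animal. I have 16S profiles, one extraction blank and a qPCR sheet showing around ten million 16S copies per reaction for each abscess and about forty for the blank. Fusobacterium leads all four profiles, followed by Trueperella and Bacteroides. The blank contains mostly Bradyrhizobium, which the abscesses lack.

Is a single blank enough for this? It would worry me if template were scarce. Stray reagent molecules then make up a visible share of the library, and because they fall into wells at random, a species can show up in a specimen while missing its control.

These reactions, however, each started with around ten million copies. A taxon at the requested 1% corresponds to roughly a hundred thousand of them, whereas the entire blank holds about forty. A few chance molecules cannot come near that reporting floor. It also makes sense that Bradyrhizobium has vanished from the abscess profiles, since their own DNA swamps it.

I'll therefore process the data normally. That means quality filtering, removing chimeras, assigning taxonomy and listing everything over 1% for each animal, with the routine look at the blank recorded alongside. I see no reason to order more PCRs or add another cutoff. The report will give Fusobacterium as the leading taxon and explain that the percentages are shares of reads, which only approximate shares of cells.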